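A measure that rewards an incidental habit favours whichever group has that habit most. Consider programs that predict protein interactions. Proteins bind themselves far more often than they bind a random partner, so a program fond of self-pairs earns high accuracy while discovering few partners. Fresh experiments confirm its guesses, and the problem emerges only when the two kinds of pair are counted separately.

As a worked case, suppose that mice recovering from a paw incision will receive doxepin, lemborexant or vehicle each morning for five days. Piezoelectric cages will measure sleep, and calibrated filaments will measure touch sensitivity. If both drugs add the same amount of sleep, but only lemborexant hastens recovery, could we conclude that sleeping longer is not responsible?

The sleep total, like the accuracy figure, may pool two things and credit both to one. True sleep corresponds to new partners, and lying quietly awake to self-pairs. The stillness is real, so repeating the recording would simply confirm it. Piezo scoring can overstate sleep especially under doxepin, probably for this reason, although the evidence is narrow. A recovery driven by extra sleep could thus appear unrelated to it.

We could report only that recovery differed despite similar piezo estimates. Longer true sleep, different sleep architecture and sleep-independent actions all remain possible. Self-pairs can be removed from an existing list, but separating these states needs another instrument. Record EEG/EMG in a subset under vehicle and each drug, at the study's doses and timing. Argue that duration alone is insufficient only if total and NREM sleep agree within limits that are small relative to the gain.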